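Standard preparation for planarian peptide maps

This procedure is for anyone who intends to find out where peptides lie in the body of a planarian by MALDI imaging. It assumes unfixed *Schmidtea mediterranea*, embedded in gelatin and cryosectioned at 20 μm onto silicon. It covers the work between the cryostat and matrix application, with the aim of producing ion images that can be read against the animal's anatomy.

An ion image is assembled from spectra taken point by point across a dried section, so it records the tissue as drying left it. Rinsed, unfixed planarian tissue cracks in a nitrogen stream or a desiccator. Drying with supercritical CO₂ minimizes that, on the strength of visual comparison alone.

1. Wash for 10 s in ice-cold 150 mM ammonium acetate and immediately for 30 s in 100% isopropanol. This gets rid of interfering peaks at m/z 1500–1600.
2. Immerse the sections in 10 ml of 100% isopropanol in the supercritical dryer, so that they stay wet.
3. Run in bone-dry liquid CO₂ slowly for 90 s, then at normal speed for 30 s. Purge for 4 min to exchange the solvent.
4. Maintain more than 1200 psi and 31 °C for 4 min to pass the critical point. Lower the pressure slowly to 550 psi, then vent fully.
5. Inspect the sections, since some cracks may remain. Apply matrix and image those whose region of interest is intact.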